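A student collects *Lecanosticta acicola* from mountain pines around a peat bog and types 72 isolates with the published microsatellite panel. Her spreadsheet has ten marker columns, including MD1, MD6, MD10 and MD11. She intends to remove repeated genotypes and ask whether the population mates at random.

**How many independent loci does she have?**
She has eight at most. The reference genome places MD11 within MD1, and MD6 partly across MD10.

**Why would testing every column mislead her?**
Overlapping markers travel together through meiosis, but the permutation test shuffles them separately. The standardized index of association, r̄d, can therefore suggest clonality despite random mating. Removing repeated genotypes does not fix this.

**What should she do?**
She should keep one marker per pair plus the other six, reassign genotypes, clone-correct, and test with 999 permutations. Repeating this with the opposite choices should give the same verdict.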